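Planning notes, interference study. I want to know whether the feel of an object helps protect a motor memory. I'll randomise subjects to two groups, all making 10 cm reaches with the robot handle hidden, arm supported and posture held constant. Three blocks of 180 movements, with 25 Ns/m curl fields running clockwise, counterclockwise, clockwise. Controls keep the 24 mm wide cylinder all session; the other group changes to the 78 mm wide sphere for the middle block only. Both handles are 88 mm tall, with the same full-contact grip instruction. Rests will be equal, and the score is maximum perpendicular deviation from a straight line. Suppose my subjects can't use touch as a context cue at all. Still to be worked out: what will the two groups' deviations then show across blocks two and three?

Without a usable cue, both groups will carry their clockwise compensation into block two, then their counterclockwise compensation into block three. Could the sphere itself alter curvature? With posture, support and grip instruction matched, any effect should be small beside a sideways force of roughly 12 N at peak speed. Both groups also hold the same cylinder in block three, where protection is judged.

The two curves should therefore essentially overlap. Block two will open with large deviations, exceeding those at the start of block one, which then decline with practice. Block three will open with large deviations in the opposite direction, followed by similar relearning, with no advantage for the sphere group.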